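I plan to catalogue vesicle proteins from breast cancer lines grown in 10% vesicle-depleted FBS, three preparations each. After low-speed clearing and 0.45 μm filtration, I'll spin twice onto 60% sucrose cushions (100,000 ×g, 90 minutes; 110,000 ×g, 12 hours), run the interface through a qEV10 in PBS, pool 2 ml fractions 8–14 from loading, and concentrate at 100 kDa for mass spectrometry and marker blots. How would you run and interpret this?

Following the vesicles from the flask, you lose some large ones at clearing and filtration, while most small ones collect above the sucrose, which is denser than they are. Dilute the interface well before the second spin so that they can sediment again, and before loading so that viscous sucrose doesn't distort the column bands.

The long spin also collects soluble proteins, which could be mistaken for cargo if they followed the vesicles through the column. However, a qEV10 has a void volume of roughly 20 ml, and bulk protein emerges mainly beyond roughly 40 ml. Your pool spans 14–28 ml, so free protein would have to run far ahead of its usual position to dominate. Expect some lipoproteins, large aggregates and surface-bound serum proteins, since these survive both the column and the 100 kDa filter.

That early window probably leaves behind the trailing part of the vesicle peak. This costs yield and some of the smallest vesicles, but should not undermine a catalogue.

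I would run it essentially as planned, checking particles, protein and CD63 across individual fractions once, and extending the pool only if later fractions are clean. Rinse the concentrator membrane to recover adsorbed vesicles. Process unconditioned medium alongside, search human and bovine sequences together, and flag proteins supported only by shared peptides. Expect enrichment of CD9, CD63, CD81, TSG101 and syntenin, with little calnexin. Report reproducible human identifications as small-vesicle-associated proteins, using protease protection for any that you want to call internal cargo.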